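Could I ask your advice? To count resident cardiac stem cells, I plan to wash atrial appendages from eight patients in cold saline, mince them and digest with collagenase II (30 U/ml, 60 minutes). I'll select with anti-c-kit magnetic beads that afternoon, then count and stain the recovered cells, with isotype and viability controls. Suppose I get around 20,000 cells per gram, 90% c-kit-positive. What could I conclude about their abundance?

The yield corresponds to about 18,000 c-kit-positive cells per gram. Whether that measures stem cells depends on what else in fresh atrium carries c-kit, and in what numbers.

Trapped blood is one candidate. Even 0.1 ml per gram, containing a few haematopoietic progenitors per microlitre, would contribute only a few hundred cells before washing. That is roughly a few per cent of the yield at most, so it cannot explain the result.

Tissue mast cells are a much larger source. They express abundant surface c-kit, live in the atrial interstitium and are not removed by saline. A rough density of one to a few per square millimetre of section, with an effective sampling depth of about 15 µm, implies on the order of 100,000 per gram. Recovering only a fifth of these would account for the entire yield. Collagenase releases them intact, and selection the same afternoon allows no time for them to be lost in culture. They would be viable and specifically stained, so both controls would pass, and 90% positivity would show only that the beads worked.

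Recovery introduces an error in the opposite direction. An hour of mild digestion will leave some cells in the tissue, and filtration and selection lose more. The yield could therefore understate total c-kit-positive cells severalfold while greatly overstating any stem cell population.

The defensible conclusion is that about 18,000 c-kit-positive cells per gram are recoverable, most of them probably mast cells. Resident stem cell abundance cannot be inferred and could be close to zero. The recovered cells should be co-stained for CD45 and tryptase, with CD31 to identify endothelial cells, and compared with counts in tissue sections. Only the c-kit-positive cells negative for all three would be candidates, and these would still need evidence of clonal self-renewal and cardiac differentiation.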